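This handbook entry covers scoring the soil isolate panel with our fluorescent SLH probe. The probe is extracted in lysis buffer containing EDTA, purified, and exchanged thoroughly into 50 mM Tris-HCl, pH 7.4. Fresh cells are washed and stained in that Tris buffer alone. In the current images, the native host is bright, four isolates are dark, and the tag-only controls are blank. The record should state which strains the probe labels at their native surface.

A rushed score could mistake glowing debris for a labeled strain.

1. Check what touched the cells, because EDTA exposure can remove surface ligands and produce false negatives. Here EDTA was removed during probe preparation, so the cells are already untreated and need no repeat.
2. Match fluorescence to phase contrast and score only intact cells, since fragments can bind probe.
3. Record the host as labeled and the four dark strains as showing no detectable native-surface binding under these conditions. The bright host and blank controls support that ordinary reading.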